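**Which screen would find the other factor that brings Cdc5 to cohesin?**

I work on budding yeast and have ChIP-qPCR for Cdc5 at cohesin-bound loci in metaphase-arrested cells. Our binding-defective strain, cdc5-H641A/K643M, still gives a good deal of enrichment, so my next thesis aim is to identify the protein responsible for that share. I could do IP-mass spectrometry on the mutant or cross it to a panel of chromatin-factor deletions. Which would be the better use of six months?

**Best answer**

Hold off on both, because your strain probably still docks. H641A/K643M removes the phosphate pincer but leaves the peptide-binding cleft intact. Despite its severe defect with peptides in vitro, you should expect it to keep around half to two thirds of normal ChIP signal at these loci. Your screen could be chasing a factor that does not exist.

The deciding experiment is to **repeat the ChIP with W517F/V518A/L530A**, which damages the cleft and nearly abolishes both recruitment and Scc1 pulldown. Adding W517F to your present allele also takes away almost all recruitment.

Cells cannot grow on W517F/V518A/L530A alone, so put the tagged allele behind the CDC5 promoter in a strain with a wild-type copy you can switch off. Synchronize in G1, switch it off for about 30 minutes, then release into a G2/M arrest without restoring expression.

Run wild type, your pincer strain and a no-tag strain in parallel. Use several cohesin peaks on the arms, since centromeres report poorly on Cdc5. From ChIP/input, compute (mutant − untagged)/(wild type − untagged) for every peak. Do a western too, to rule out a drop in protein level.

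Since a cleft mutant might fold badly, get independent evidence from Scc1. Make grouped alanine replacements of the candidate priming residues, in particular serines 183, 194, 195, 219 and 220 together, and check that this Scc1 still loads onto chromosomes. Mutating just its Cdk consensus sites will leave Cdc5 in place.

If the signal falls to background, you have no second pathway to screen for at those loci. If some survives the cleft mutation, as happens at subtelomeres, screen using that allele and those positions. The fractions above are rough and come from limited work on this one protein pair, so let your own side-by-side comparison decide.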